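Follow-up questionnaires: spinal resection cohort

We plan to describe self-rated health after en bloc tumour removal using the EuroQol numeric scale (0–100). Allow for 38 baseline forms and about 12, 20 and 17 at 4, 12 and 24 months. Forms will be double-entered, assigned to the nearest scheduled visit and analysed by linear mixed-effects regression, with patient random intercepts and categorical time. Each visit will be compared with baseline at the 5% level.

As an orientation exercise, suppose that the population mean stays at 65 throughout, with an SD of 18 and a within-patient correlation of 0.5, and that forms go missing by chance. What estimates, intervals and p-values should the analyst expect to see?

Forms missing by chance cost precision without introducing bias. The baseline mean has a standard error of 18/√38, or about 2.9 points. Assuming that follow-up respondents also supplied baseline forms, a correlation of 0.5 gives standard errors for change of roughly 4.6, 3.7 and 4.0 points at 4, 12 and 24 months.

Could the bounded scale upset the model's assumptions of normality and equal variance? That would require scores to pile up at a limit, or their spread to change substantially between visits. Here the mean lies nearly two SDs below the ceiling, and the SD is constant. Mild skew and rounding to multiples of five will have little effect on comparisons of means at these sample sizes, so the planned model is suitable.

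With no true change, each p-value is approximately uniform between 0 and 1. Each comparison has a 5% chance of significance, and the chance of at least one significant result among the three is roughly 13–14%.

The analyst should therefore expect a baseline mean near 65, with a 95% interval of about ±6, and estimated changes scattered around zero, typically within 4 or 5 points. Their 95% intervals will extend roughly ±9, ±7.5 and ±8 points, respectively. Most likely, all three will include zero and all three p-values will exceed 0.05.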